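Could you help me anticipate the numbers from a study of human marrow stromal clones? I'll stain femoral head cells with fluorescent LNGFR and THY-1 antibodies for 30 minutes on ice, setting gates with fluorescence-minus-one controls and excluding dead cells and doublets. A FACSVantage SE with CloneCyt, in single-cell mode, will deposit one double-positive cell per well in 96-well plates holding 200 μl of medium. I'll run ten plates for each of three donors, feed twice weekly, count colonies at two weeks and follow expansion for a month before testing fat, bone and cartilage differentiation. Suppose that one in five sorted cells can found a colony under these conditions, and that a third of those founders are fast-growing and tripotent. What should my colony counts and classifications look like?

Let's follow a cell into its well. It meets antibodies, ice, a viability dye, sheath fluid, the nozzle and then plastic. Preservative, shear or poor attachment could each cost us some founders, but brief cold staining is mild, and the droplet is diluted enormously in 200 μl. Our one-in-five figure also already applies to these conditions, so we shouldn't discount it again. Twice-weekly feeding should keep evaporation modest.

Next, does each well really get one cell? Single-cell mode rejects drops with nearby events, we have excluded doublets, and a 96-well opening is a generous target. If, as a rough allowance, 5% of wells were empty, our yield would slip only from 20% to 19%. If 1% received two cells, we'd have about ten such wells per donor, and only 4% of those would hold two independent founders. That is less than one mixed colony per donor, against dozens of fast clones. It would take a gross sorting fault to change the picture, and checking deposition with beads beforehand would reveal one.

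Now we can do the arithmetic. Each plate should give about 19 colonies, commonly 12 to 27, with six or seven fast-growing and tripotent. For each donor, 960 wells should give about 192 colonies, with a sampling standard deviation of about 12. Around 64 should be fast-growing and tripotent, give or take eight, and the other 128 or so should be slower, more restricted or both. Some slow clones may not yield enough cells for all three assays, so we'd record those as untested.

Across three donors, we should expect roughly 576 colonies from 2,880 wells, including about 192 fast-growing, tripotent clones. That is a third of the colonies and about 6.7% of sorted cells, with real donor differences adding some spread.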